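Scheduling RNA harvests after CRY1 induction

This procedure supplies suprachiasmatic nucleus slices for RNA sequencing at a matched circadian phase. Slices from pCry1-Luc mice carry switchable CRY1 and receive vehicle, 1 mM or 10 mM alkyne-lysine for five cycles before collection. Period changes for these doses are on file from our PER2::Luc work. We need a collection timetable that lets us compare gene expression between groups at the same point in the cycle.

Most people would multiply the filed period changes by five and delay each harvest accordingly. That risks collecting treated slices hours early, so that phase differences look like gene regulation. The filed values come from a line in which CRY1's partner PER2 is a fusion protein, and pCry1-Luc slices, with native PER2, tend to slow more.

1. **Add 0.7–1 h to each filed drug effect.** Expect roughly twice the old lengthening at 10 mM.
2. **Give 1 mM its own harvest time.** Even if it previously matched vehicle, it may now add nearly an hour per cycle.
3. **Calculate delay ≈ cycles × revised lengthening.** The error accumulates, so five cycles put collection about 3.5–5 h later than the old values suggest.
4. **Pilot both lines with one virus batch.** The adjustment has limited support, and its mechanism is untested.
5. **Set final times from the live traces.** Prepare 25% extra slices at 10 mM and record exclusions, because damping can make phase unreadable.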